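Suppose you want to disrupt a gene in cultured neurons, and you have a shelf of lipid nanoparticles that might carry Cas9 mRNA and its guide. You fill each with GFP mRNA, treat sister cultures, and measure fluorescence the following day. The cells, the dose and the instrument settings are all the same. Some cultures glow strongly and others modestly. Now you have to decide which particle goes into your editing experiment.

Notice that the RNA you tested is different from the RNA you will use. Cas9's message is much longer than GFP's, and it needs a small guide alongside it. That switch can overturn even a severalfold lead in brightness. We don't know how frequently, and dimness is no virtue in itself. So keep your modest performers. Put Cas9 mRNA and an identical guide into every candidate, dose replicate wells equally, and sequence about a fortnight later. Let the average indel fraction and the health of the cells make your choice.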